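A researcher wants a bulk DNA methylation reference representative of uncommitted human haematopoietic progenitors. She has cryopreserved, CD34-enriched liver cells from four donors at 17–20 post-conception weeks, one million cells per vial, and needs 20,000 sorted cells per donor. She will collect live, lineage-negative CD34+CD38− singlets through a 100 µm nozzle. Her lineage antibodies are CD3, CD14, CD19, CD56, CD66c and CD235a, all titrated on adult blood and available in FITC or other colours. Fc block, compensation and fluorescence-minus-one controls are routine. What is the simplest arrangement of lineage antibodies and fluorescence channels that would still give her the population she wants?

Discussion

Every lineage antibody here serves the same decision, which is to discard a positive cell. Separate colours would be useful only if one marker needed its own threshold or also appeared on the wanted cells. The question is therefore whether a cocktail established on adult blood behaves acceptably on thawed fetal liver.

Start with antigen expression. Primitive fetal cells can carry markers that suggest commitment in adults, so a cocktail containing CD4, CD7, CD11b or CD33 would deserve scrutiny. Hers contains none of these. It does contain another myeloid marker, CD66c, and clean separation in adult blood cannot vouch for that on fetal progenitors. Its behaviour there has to be learned by staining, and could not be predicted. Experimental results suggest that it resembles CD33, labelling a broad fraction of second-trimester liver CD34+ cells. The observations are few and the fraction uncertain, but dumping those cells risks removing stem cells and skewing the methylation reference, with the shared colour concealing the cause.

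She should use a five-antibody FITC dump of CD3, CD14, CD19, CD56 and CD235a, plus separate channels for CD34, CD38 and viability. CD66c is simplest left out. Putting it in a spare colour on a small sample would reveal how much of her CD34+CD38− population carries it.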